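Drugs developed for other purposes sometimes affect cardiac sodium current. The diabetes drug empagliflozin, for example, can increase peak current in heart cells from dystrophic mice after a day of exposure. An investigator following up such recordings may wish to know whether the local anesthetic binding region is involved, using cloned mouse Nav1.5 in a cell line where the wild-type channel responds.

Align the mouse and human channels, and first replace the equivalent of human Y1767 with alanine. Y1767A abolishes enhancement by both empagliflozin and mexiletine. The customary target, F1760, governs acute block but is a poor guide to prolonged effects: F1760A retains enhancement by mexiletine and gives an ambiguous answer with empagliflozin.

Incubate wild type and mutant with drug or vehicle for 24 hours, wash out, and compare their drug-to-vehicle ratios of peak current density. Loss of enhancement supports a binding requirement without proving one, so check mutant expression and gating too.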